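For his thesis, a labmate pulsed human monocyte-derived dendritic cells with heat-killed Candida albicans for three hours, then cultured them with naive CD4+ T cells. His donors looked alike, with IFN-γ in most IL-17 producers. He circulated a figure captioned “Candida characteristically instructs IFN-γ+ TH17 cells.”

The caption is premature. Dectin-1 takes many hours to generate active TGF-β, so his T cells probably started without its restraint on IFN-γ, whichever donor they came from.

He should run three conditions per donor: 3 h priming, 48 h priming, and 3 h priming with 20 ng/ml active TGF-β1 in the co-culture. On day five, he should restimulate and divide double producers by all IL-17 producers. If the latter two conditions make double producers a minority, his phenotype reflects early mixing. Either way, the priming time belongs in the caption.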